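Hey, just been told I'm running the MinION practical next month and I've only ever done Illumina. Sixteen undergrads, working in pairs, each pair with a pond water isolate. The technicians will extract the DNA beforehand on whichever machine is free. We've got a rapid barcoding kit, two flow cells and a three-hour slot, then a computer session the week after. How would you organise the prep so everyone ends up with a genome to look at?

I'd give each pair one barcode and pool all eight on one flow cell. Use the other for a rehearsal with the same extracts, which also gives you backup genomes.

Ask the technicians to use one extraction method and supply 200 ng in 10 µl by Qubit. If they use a Qiagen EZ1, its elution buffer may inhibit barcoding, so use at most 2 µl of extract plus water, even if that means less DNA. That limit is uncertain, especially for newer kits, so check yields in rehearsal and bead clean any poor performers.

Allow 30 minutes for briefing, 30 for barcoding, 45 for pooling and cleanup, and 30 for adapter attachment and loading, leaving time to watch reads arrive. Check pores beforehand and load it yourself, since air bubbles destroy them.

Run for 48 to 72 hours, aiming for 50× each (250 Mb for a 5 Mb genome). Basecall and assemble with Flye before the computer session, so students can go straight to viewing and annotating their genomes.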